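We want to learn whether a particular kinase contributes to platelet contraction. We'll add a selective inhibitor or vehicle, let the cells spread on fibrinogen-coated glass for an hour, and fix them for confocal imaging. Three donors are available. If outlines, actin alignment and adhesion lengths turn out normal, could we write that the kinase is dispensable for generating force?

You would be clearing a component because the overall structure still forms without its help. Wherever that structure can be made with a small share of normal activity, even major contributors look unnecessary. In mice, a brain region can support normal behaviour although many of its neurons have lost a receptor's currents, possibly because the rest are enough for the task.

Your normal-looking platelet could be that normally behaving mouse. Halving traction with blebbistatin leaves shape essentially intact, apparently because constructing the cytoskeleton asks little of myosin. Your kinase might account for half the force and still be dismissed. You could claim only that morphology was preserved.

To go further, examine molecular packing, which loosens under mild myosin inhibition. Add a 3 µM blebbistatin control and process each donor's conditions together. In STED images, divide background-subtracted actin intensity across each bundle by its width, and take the median myosin IIA cluster intensity per cell. In STORM images, measure vinculin nanocluster area and density. The control should give lower intensities and bigger, sparser clusters. Whether your inhibitor does so remains to be seen, so measure traction on microposts before writing anything about force.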